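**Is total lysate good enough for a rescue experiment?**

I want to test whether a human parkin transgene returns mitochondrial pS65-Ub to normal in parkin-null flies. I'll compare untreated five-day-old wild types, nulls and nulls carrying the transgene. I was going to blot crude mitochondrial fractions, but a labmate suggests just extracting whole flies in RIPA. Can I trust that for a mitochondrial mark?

Use whole-fly RIPA lysate, which clearly shows the nulls' accumulation. In crude fractions, untreated nulls already resemble wild type, so even an inactive transgene could appear to normalise them.

Homogenise 5–20 flies with ceramic beads in 180 µL of cold RIPA plus protease and phosphatase inhibitors. Chill for 10 minutes, clear twice at 21,000 × g (5 minutes, then 10), and load 30 µg alongside a Pink1-null control. Fractions qualify only if a side-by-side blot shows them retaining the nulls' excess. Score rescue as a fall towards wild type in lysate.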